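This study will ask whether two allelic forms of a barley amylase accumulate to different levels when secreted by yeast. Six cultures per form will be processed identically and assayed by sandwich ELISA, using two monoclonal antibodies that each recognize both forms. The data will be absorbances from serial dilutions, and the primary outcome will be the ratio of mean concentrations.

Ordinarily one standard would serve both forms, but unequal assay response could then pass for unequal secretion. Severalfold errors occur between ancestral and Beta spike with one pair whose antibodies each bind both well; whether amylase behaves similarly is unknown.

We will quantify intact, purified, yeast-made references of both forms by A280, run duplicate dilutions together, and calculate r = apparent concentration on the shared curve / known concentration. If r stays within our tolerance of 0.8–1.2, we will share the standard. Otherwise, we will confirm recovery with second known preparations and calculate the outcome from separate curves.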